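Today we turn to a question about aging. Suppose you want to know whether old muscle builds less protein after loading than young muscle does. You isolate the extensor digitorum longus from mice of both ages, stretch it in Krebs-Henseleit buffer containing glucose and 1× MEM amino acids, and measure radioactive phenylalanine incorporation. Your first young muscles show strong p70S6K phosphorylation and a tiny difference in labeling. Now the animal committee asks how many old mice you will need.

Before you calculate anything, change the bath to high-glucose DMEM. Even supplemented Krebs buffer can let stretch switch on mTOR while synthesis barely moves, so those bright bands cannot tell you that the medium is suitable. And how would you detect a loss with age if your young muscles have no measurable response to lose?

The evidence comes from a single laboratory, so run stretched and resting young muscles in DMEM and confirm that incorporation itself rises. Then use that increase, its variance, and the smallest age difference you care about to choose your numbers.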